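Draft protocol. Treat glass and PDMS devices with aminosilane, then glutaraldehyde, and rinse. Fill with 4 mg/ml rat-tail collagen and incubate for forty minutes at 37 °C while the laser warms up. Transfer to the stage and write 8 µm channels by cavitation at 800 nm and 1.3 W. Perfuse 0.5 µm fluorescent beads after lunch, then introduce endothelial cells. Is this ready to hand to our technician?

Comments. Cells often obstruct a bead test, but yours are added after it, so that is no concern.

The weak point is that shaping follows solidification with no interval, and the shaping is done by a bubble that will disappear. A material that is firm enough to handle may still fail to keep that hollow, probably because its internal bonding is unfinished.

At forty minutes this collagen is freshly set, and its channels close as the gas goes. Your technician would see promising tracks in the morning and no flow after lunch, and might blame clogged beads or raise the pressure. The protocol needs a day of ageing before the laser step. Less may suffice, but the minimum is unknown. Revise it as follows.

1. After setting, keep the devices hydrated for about 24 hours, and record the casting and writing times.
2. Calibrate the dose at each working depth in a gel of that age.
3. Write, then wait until no bubbles remain, allowing up to two hours.
4. Confirm open lumens by confocal reflectance and bead flow before seeding. If any have closed, check the gel's age first.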